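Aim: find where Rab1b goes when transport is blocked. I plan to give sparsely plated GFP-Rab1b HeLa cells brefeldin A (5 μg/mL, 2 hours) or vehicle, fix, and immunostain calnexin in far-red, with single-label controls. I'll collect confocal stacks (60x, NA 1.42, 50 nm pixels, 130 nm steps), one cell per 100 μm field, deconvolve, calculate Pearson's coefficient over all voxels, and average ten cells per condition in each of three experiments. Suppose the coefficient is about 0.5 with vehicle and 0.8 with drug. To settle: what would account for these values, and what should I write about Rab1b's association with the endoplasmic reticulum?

Pearson's coefficient measures whether two channels lie above or below their means together. With one HeLa cell in a 100 μm field, most voxels are empty and dark in both channels, so simply occupying the same cell produces a strong positive correlation. Deconvolution and single-label controls do not remove this.

With vehicle, much of the Rab1b is in a bright Golgi that calnexin does not match, holding the coefficient down. Brefeldin A disperses that concentration. Whether Rab1b then enters the ER, the cytosol or scattered intermediate-compartment remnants, it fills more of the cell's outline, and the coefficient can rise. A change from 0.5 to 0.8 could therefore occur without any ER recruitment.

I should recalculate within a three-dimensional cytoplasmic mask excluding the nucleus, check whether Rab1b follows calnexin tubules in the thin periphery, and compare with soluble GFP treated identically.

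For now, if the images agree, I can write: "Brefeldin A redistributed GFP-Rab1b, but whole-field correlation does not establish association with the ER in either condition."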